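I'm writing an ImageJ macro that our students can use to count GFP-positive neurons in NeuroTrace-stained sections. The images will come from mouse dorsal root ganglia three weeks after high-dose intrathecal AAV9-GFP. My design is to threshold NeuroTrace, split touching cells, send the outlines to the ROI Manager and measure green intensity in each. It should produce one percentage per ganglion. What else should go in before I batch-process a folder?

Add a stage that shows the user what lies outside the ROIs. In mouse ganglia treated this way, some neurons with intense GFP have no NeuroTrace signal. A macro that measures only NeuroTrace objects leaves them out of both counts, lowering the percentage while producing a results table that looks complete.

1. Start with an image check. GFP must not saturate and obscure nuclei, so reacquire any images where it does.
2. Keep your segmentation. Save the ROI count as Total and the GFP-positive ROI count as Green. Output 100 × Green/Total, noting that it may underestimate transduction.
3. For the highest-expressing ganglia, overlay the ROIs on the GFP image with NeuroTrace displayed beside it. Pause so that the user can mark each GFP-positive, NeuroTrace-negative neuron with a visible nucleus using the multi-point tool. Save this count as Extra.
4. Output 100 × (Green + Extra)/(Total + Extra) in a second column. Extra belongs in both places, because these cells were missing from both.
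5. Compare the columns before running the batch. There is no established size for the gap, and it could be negligible. Judge it by whether it would change the experiment's conclusion. If it would not, run the remaining images with NeuroTrace ROIs alone.
6. If it would, try the marking stage on every image and retain both columns in the report. The second comes from an unvalidated correction, which can err upward because only green cells get a second chance to be counted.
7. Include a field for tissue damage. Satellite glial nodules replace some neurons under these conditions, and segmentation cannot restore those cells. Fill the field from blind scoring of hematoxylin and eosin sections for such nodules and mononuclear infiltrates.

Have the macro change its output heading to "percent of surviving neurons transduced" whenever that field records lesions.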